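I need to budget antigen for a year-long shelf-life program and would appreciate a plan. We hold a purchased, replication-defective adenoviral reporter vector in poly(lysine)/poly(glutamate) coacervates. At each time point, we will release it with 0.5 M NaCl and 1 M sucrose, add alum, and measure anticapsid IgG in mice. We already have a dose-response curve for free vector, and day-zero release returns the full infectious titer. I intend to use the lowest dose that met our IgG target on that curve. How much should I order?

Hold the main order until you have a dose that works for released vector. Expect it to raise less IgG than free vector even on day zero. Your minimum dose could therefore miss the target throughout, and you might blame aging. Full infectivity does not rule this out, because residual polypeptides may obscure epitopes or compete for alum. Budget for them as a likely handicap. The evidence is too limited to supply a mechanism or a multiplier for adenovirus, so measure the effect yourself.

1. Run an unheated pilot, which matters most. Compare free vector in buffer, in release solution, and in release solution with polypeptides against coacervate-derived vector. Match capsid and alum doses, and include polypeptides alone. If feasible, repeat without alum, since a remaining gap argues against alum interference alone.

2. Look for droplets by microscopy at injection concentration. Your release conditions may leave some, so quantify antigen in both phases.

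3. Test solution binding of antibodies to equal capsid concentrations of free and released vector. Reduced binding points toward masking.

4. Centrifuge each alum formulation and calculate the bound fraction as 1 − (supernatant antigen / total antigen). Use a blank without alum to reveal droplet sedimentation. Poorer adsorption with polypeptides points toward competition.

5. Titrate pilot sera on native capsids. Calculate the released-to-free ratio of geometric mean titers, and require its lower confidence bound to exceed a margin fixed beforehand.

6. If it falls short, consider polymer removal before adding alum, or shorter or charge-patterned chains. These fixes are untested and need confirmation by IgG.

7. Establish a dose that meets your target with the final formulation. Do not simply divide the old dose by the titer ratio, because IgG need not scale proportionally.

Then order that dose × mice per group × storage conditions × time points, plus material for boosters, controls, and handling losses.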